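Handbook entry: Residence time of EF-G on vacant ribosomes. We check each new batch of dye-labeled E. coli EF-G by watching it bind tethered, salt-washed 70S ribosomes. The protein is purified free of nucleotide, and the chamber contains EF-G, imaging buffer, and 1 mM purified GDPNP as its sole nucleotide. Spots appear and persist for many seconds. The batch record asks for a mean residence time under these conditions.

1. Read the nucleotide list first. When GDPNP and GTP are both present, bound EF-G appears able to swap analog for GTP, hydrolyze it, and leave, so its lifetime depends on their ratio. This chamber contains no GTP. That escape cannot occur, and an ordinary measurement at one condition is appropriate.

2. Measure the bleaching lifetime on immobilized, labeled EF-G under the same illumination, because a bleached dye looks like a departure. Aim for about ten times the expected dwell.

3. Record for many times the expected dwell. Treat events still present in the last frame as censored, because discarding them shortens the estimate.

4. Fit the dwells by maximum likelihood. For a single exponential, τobserved is the total bound time, including censored events, divided by the number of observed disappearances. Add a second component only if the distribution requires it.

5. Correct with 1/τ = 1/τobserved − 1/τbleach, since departure and bleaching rates add.

6. Enter τ, its confidence interval, and the buffer composition in the record, so that later batches can be compared under identical conditions.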